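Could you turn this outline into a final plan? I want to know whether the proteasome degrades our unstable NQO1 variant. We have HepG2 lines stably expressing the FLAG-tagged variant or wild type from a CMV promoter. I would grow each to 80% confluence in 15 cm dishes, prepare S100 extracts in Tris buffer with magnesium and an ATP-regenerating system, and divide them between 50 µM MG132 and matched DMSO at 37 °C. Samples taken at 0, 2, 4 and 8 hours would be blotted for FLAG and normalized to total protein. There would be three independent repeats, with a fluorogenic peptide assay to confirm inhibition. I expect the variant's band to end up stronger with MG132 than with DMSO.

Working in extracts removes one of the main worries about this comparison. In living cells, MG132 can increase expression from a CMV promoter and strengthen a band without stabilizing the protein. An S100 extract should support essentially no new synthesis, so you do not need cycloheximide. Splitting each extract also gives both treatments the same starting material, making expression differences between the lines unimportant.

An unstable variant could aggregate at 37 °C and appear to have been degraded, but sampling the whole reaction should recover it, and aggregation would not readily explain rescue by an inhibitor. The extract may also lose activity before eight hours, although your earlier samples should catch degradation while it lasts.

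The harder problem is that a stronger band with MG132 need not implicate the proteasome. At 50 µM it also inhibits calpains and several cathepsins. Calpains are cytosolic, homogenization can release lysosomal enzymes, and a loosely folded protein has hours in which to meet them. Clipping off the FLAG tag would be enough to erase your signal. Without added calcium and at near-neutral pH these enzymes may contribute little, so I regard this as a moderate risk. However, the peptide assay cannot exclude it, because showing that the proteasome was inhibited does not show that other proteases were spared.

I would therefore replace MG132 with 5 µM epoxomicin, which is much more selective. Prepare the extracts as planned, preincubate with inhibitor or matched DMSO for 30 minutes on ice, and transfer to 37 °C. Collect whole-reaction samples into SDS buffer at 0, 2, 4 and 8 hours, keeping the peptide assay and three independent repeats. Express normalized FLAG signal relative to time zero. If the variant disappears faster than wild type and epoxomicin slows that loss, you can conclude that the proteasome degrades it in these extracts.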